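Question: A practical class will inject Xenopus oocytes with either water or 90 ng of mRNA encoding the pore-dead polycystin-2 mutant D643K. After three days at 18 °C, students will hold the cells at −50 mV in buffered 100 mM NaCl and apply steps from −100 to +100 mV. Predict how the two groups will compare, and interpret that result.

Model answer: A single reading on a routine date can confuse lateness with inability. In lab-grown retina, molecules that redirect RNA splicing can seem ineffective after days although their action grows for weeks. Wild-type polycystin-2 invites this mistake, because 90 ng produces nothing detectable at days 3–5 but can produce measurable current at day 7.

For a deadline to conceal an ability, however, the ability must exist. These oocytes receive only D643K, whose pore does not conduct. However much protein reaches the membrane, waiting will not uncover a current through it.

The groups should therefore have overlapping current–voltage curves, reflecting leak and the oocyte's own channels. That is the expected result for this mutant, although it is no independent proof of the pore defect. The class should record on day 3 as planned and label the currents as background.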